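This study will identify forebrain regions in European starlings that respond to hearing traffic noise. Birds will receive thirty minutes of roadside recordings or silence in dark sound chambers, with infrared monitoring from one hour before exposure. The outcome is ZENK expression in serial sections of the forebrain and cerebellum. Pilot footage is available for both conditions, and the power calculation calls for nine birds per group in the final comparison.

Only the exposed group receives a stimulus likely to make it move. Because movement induces ZENK even in darkness, an unrestricted contrast could attribute locomotor activity to hearing.

Enrollment will therefore be 9/p per group, rounded up, where p is the proportion awake, silent and still in that condition's pilot footage. A proportion of one half would require eighteen birds. We will assume no rate in advance, as existing evidence is sparse.

Blinded observers will total hops, steps and wing movements across the whole recording. One eligibility threshold, derived from resting controls, will be locked before microscopy. The primary analysis will compare only awake, nonsinging birds under that threshold, and it alone will define hearing-responsive regions. We will report exclusions and acknowledge possible selection for noise-tolerant birds.

A secondary analysis will include movers and fit log(expression) = a + b × log(1 + movements) + c × playback for each region. Coefficients will be interpreted separately only if movement overlaps between groups. Induction in cerebellar lobule VI or the anterior striatum of an eligible bird will trigger video review.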